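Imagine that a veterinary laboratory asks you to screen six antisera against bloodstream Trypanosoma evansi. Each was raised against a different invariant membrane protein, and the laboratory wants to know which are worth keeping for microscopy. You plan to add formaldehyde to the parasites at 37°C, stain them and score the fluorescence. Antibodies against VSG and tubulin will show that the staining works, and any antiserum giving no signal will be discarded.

You could be throwing away good antisera. In bloodstream T. brucei, a very close relative, direct warm fixation leaves GPI-PLC and ISG-70, two proteins beneath the VSG coat, invisible to polyclonal antibodies. Would detergent help? No, 0.1% Triton doesn't bring them back. Would your controls warn you? No again, because VSG stains, and so does tubulin with Triton. Yet chill those cells, pellet them, resuspend them and fix them at 0°C, and both proteins stain without any detergent.

Your species and your antisera may behave differently, so make the cold preparation your starting point and check the warm one against it.

Here is how. Cool the centrifuge to 4°C. Put 6% paraformaldehyde on ice, along with PBS at pH 7.5 containing 10 mM glucose, 40 mM sucrose and 0.1 mM adenosine. Divide one suspension, and fix one portion directly at 37°C. Immediately dilute the other with five volumes of the icy buffer and spin it at 11,000 g for two minutes. Resuspend in icy buffer, add an equal volume of cold fixative to reach 3%, and wait ten minutes at 0°C. Leave the tube in the ice, as experience suggests that partial warming weakens the signal. Don't skip the spin, either, because the handling may be part of why this works.

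Wash both portions twice and settle them on poly-lysine. Now work at room temperature: an hour in 5% BSA with 0.1 M methylamine, overnight in primary, and an hour in secondary. Run every antiserum with and without 0.1% Triton in the block and primary, and keep the microscope settings identical. Your positive control should be a protein known to sit under the coat, and a null mutant, where you have one, establishes specificity.

So judge the six antisera on the cold slides, and discard none because of a blank warm one.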